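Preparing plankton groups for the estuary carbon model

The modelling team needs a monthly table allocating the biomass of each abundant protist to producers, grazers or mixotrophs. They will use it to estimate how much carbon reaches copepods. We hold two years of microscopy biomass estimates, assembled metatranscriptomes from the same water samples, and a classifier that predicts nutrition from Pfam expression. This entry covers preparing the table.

Most people would bin species against one trusted database and export the predictions. However, reference gaps masquerade as unexpressed genes, so that choice can move a species' entire biomass from producer to grazer.

1. Bin separately against two databases covering the local species, using identical settings. This exposes a dependence that bootstrapping cannot. Record shared transcriptomes, because they weaken the check.
2. Build profiles from the model's selected Pfams, with zeros for missing features, and use the training scaler. Exclude profiles failing the completeness rule, since sparse bins can mislead.
3. Tabulate monthly majority calls per database, so conflicts stay distinct from missing data.
4. Total each bin's transcripts per million by KEGG pathway. Weigh photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy, and consult known biology, because matching calls can both be wrong. Catabolism only suggests feeding.
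5. Export calls passing both checks as predictions. Label the rest unresolved and request carbon estimates under each alternative, since neither database is known to be better.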